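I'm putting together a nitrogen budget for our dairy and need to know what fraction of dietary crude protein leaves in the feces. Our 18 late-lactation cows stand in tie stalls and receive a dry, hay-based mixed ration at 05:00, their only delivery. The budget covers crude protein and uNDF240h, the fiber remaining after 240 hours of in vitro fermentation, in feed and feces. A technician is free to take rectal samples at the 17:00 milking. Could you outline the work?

Fecal uNDF240h concentration rises and falls over the day, probably because meals and rumination move digesta unevenly. With a dry ration delivered once each morning, it tends to be lowest 0–4 hours after feeding and near its peak at about 12 hours. Calculated digestibility is affected for crude protein as well as fiber.

Your 17:00 milking falls at 12 hours. Used alone, it would probably overstate digestibility and leave too little fecal nitrogen in your budget. Extra cows or days at that hour would preserve the error.

1. Keep the 17:00 collection and add one at 05:00, as the next feed is delivered. These 12- and 24-hour samples let the peak and trough roughly offset each other. If you can manage only one visit, go at 13:00, which is 8 hours after feeding.
2. Repeat for three days, sampling the ration each day.
3. Dry and grind the feces, and combine equal dry weights by cow within each collection time.
4. Measure crude protein (CP) and uNDF240h in feed and feces on a dry matter basis.
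5. Calculate apparent CP digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal CP / diet CP)].
6. Average each cow's two results. Subtract that average from 100 to get fecal nitrogen as a percentage of nitrogen intake.

These times rest on limited evidence, which was not checked against total fecal collection. To test them in your barn, also sample several cows every 2–3 hours around the clock and pool equal dry weights by cow. Compare each composite with the same cow's shortcut result, and move the sampling times if the differences consistently share one sign. Do not apply a fixed adjustment borrowed from fiber data to your protein values.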